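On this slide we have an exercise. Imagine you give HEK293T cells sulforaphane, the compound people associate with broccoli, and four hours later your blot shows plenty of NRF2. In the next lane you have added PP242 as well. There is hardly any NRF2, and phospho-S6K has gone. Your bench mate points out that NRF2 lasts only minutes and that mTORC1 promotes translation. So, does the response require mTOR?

Notice that everything hangs on one compound. In these cells, PP242 can stop NRF2 rising while Torin1, rapamycin and starvation let it rise, short half-life and all. The evidence is modest and labs get differing answers, so try all four yourself against vehicle, with and without sulforaphane. Watch Torin1 especially, a different molecule aimed at the same site, dosed to lower phospho-S6K and phospho-4E-BP1 just as far. If PP242 stands alone, it's probably acting off-target. If Torin1 joins it, test mTOR genetically. Your translation story has to wait until then.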